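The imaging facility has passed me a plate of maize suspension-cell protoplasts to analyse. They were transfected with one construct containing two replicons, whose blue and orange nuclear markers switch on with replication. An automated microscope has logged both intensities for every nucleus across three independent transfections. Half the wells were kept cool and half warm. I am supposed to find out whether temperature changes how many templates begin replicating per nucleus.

Most people would take the two-colour fraction f among lit nuclei and compare 4 artanh(f) between temperatures. I can't rely on that, because it fixes the colours' contributions at half each. The construct brings them in together, but blue might still start much less often than orange. A strong skew could hide about half the founders, and a shift in skew with temperature would look like a change in their number.

I need three counts from each transfection at each temperature: blue-only (U), orange-only (O) and double (D). The blue mean is ln(1 + D/O), because orange nuclei without blue reveal how often blue has zero founders. Likewise, the orange mean is ln(1 + D/U). I will add these to get λ, divide the blue mean by λ for its share, and compare both quantities across temperatures.

The smaller single-colour class will limit my precision, so I may need more fields imaged. All of this presumes independent Poisson starts and counts only lineages bright enough to detect.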